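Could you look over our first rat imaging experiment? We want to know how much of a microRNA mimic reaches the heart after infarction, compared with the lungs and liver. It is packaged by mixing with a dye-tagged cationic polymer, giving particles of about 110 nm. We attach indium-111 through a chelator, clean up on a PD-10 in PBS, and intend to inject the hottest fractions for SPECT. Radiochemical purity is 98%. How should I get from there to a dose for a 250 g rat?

A SPECT image records wherever the label stops, whether tissue has taken up a particle or a capillary has simply trapped a clump. After a tail-vein injection, the first capillaries are in the lungs. Charge-bound complexes like yours can form micron-sized clumps during PD-10 elution in PBS, and clumped material can still be 98% radiochemically pure. I would therefore filter after the column and work out doses only then.

Start with a practice batch using nonradioactive indium, and size it after labeling, desalting and filtering. Keep chelator loading as low as efficient labeling allows. If your main population nears 200 nm, this filter is unsuitable. Go ahead once the filtrate has a single population, a polydispersity index under about 0.3, and free RNA on agarose only when heparin is added.

On imaging day, wash the column with about 25 mL PBS, apply the reaction and collect PBS fractions of about 0.2 mL. Read dye and activity in each, and combine the best coinciding fractions to make about 1 mL. Push this through a sterile 0.22 µm PVDF syringe filter, then check purity by thin-layer chromatography.

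Next, count a known volume of filtrate and determine its concentration against a dilution series of your own particles. Around four fifths should survive filtration, but the whole process may leave a twentieth of the stock concentration.

The volume to give is dose per kilogram × body mass ÷ filtrate concentration. For example, 0.1 mg/kg × 0.25 kg ÷ 0.05 mg/mL is 0.5 mL. Make sure your volume is approved and contains enough indium to image.

These expectations come from a single siRNA platform, and reduced lung trapping has been inferred without a direct comparison. Use the practice batch to establish recovery and cargo retention for your mimic.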